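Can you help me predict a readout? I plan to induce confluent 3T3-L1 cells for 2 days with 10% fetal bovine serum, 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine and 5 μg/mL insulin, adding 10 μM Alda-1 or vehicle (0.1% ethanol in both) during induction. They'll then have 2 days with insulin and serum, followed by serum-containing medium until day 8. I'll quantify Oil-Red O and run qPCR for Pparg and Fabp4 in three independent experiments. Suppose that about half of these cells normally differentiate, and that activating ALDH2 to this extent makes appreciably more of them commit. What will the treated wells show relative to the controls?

Alda-1 is present during the first two days, when the induction cocktail is driving commitment. Cells that commit then sustain their own PPARγ and C/EBPα expression and go on accumulating lipid, so the effect should persist after the drug is removed. With only about half of the control cells differentiating, there is room to see an increase.

Ethanol deserves a moment's thought, because it can influence adipogenesis and its metabolite acetaldehyde is an ALDH2 substrate. However, both groups receive the same 0.1%, roughly 17 mM, for the same two days, so any baseline shift is shared. To hide or mimic the effect, this routine vehicle dose would have to alter differentiation drastically or interact strongly with Alda-1, and these cells have little capacity to oxidise ethanol. It does not change the prediction.

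Both readouts sum over the well, so they will rise with the proportion of adipocytes. As a rough illustration, going from 50% to 70% differentiation would give about 1.4 times the adipocyte-derived signal if each adipocyte were otherwise unchanged. Fabp4 may show the difference more clearly than Pparg, since it is more tightly restricted to differentiated cells.

At day 8, the treated wells should contain more cells filled with lipid droplets, give a higher Oil-Red O reading, and express more Pparg and Fabp4 mRNA than the vehicle controls.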